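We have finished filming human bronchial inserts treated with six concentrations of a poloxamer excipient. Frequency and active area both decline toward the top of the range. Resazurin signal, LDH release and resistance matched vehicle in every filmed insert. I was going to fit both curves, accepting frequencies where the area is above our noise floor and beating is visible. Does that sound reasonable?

Go ahead and fit both curves as planned. Video readouts become misleading when some doses kill the tissue, because largely dead cultures can still register area and frequency together. Your resazurin, LDH and resistance measurements show that the filmed inserts stayed healthy throughout the range, so that concern does not apply. Keep the low area values and read the decline as reduced ciliary activity in living epithelium. Use your usual noise floor and visual check for frequency, normalise to matched vehicle controls, and report the estimates with confidence intervals.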